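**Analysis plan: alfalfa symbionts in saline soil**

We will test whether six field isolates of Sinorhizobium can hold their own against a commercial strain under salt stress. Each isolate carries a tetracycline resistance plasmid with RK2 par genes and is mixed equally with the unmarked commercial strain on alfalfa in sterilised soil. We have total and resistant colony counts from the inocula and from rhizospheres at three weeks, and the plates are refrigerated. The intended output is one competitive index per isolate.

The obvious calculation takes resistant colonies as the isolate and the remainder as the commercial strain. However, every cell that sheds its plasmid is then credited to its rival, so half retention makes an equal competitor look threefold worse. Some wild Rhizobium isolates readily lose par-stabilised vectors, and we will not presume that our Sinorhizobium isolates keep theirs.

1. We will measure retention, r, for all six, growing each alone on alfalfa in the same soil for three weeks. We will plate without antibiotic and patch at least 100 colonies onto tetracycline. A parallel culture of about 20 unselected generations will provide early warning only.
2. Where loss appears, we will fingerprint sensitive colonies from the mixed pots and reassign them. Patching alone cannot reveal which strain they are.
3. If fingerprinting fails, we will approximate the isolate's count as resistant colonies divided by plant r, before subtracting from the total.
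4. We will report [p/(1−p)]/[p₀/(1−p₀)], where p and p₀ are the isolate's corrected final and initial shares.

Isolates with nearly complete retention on plants will be analysed without adjustment.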